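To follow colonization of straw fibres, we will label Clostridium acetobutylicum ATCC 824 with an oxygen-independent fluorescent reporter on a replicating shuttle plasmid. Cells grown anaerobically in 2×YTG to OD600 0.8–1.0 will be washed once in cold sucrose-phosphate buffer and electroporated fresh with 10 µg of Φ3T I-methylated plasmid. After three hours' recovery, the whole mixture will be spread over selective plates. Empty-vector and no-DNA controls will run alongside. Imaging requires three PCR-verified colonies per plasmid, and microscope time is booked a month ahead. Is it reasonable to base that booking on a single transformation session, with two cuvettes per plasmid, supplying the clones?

The booking fails if the session yields fewer than three correct clones of any plasmid, so the question is what could bring the yield that low. The classic cause in ATCC 824 is the restriction enzyme Cac824I, which destroys incoming DNA prepared from ordinary E. coli. Φ3T I methylation protects its recognition sites, so that barrier is already dealt with.

The next candidate is poor competence. Anaerobically grown cells in exponential phase, washed in cold sucrose-phosphate and pulsed fresh, are the established preparation for this strain. Oxygen exposure can kill them, but routine anaerobic handling prevents that, and three hours is a normal recovery period. Efficiencies, from memory, range from hundreds to many thousands of transformants per microgram. Even a pessimistic ten per microgram would give about 100 colonies per cuvette, or 200 per plasmid, because the whole mixture is plated. The two cuvettes share a cell preparation and so are not independent insurance against a bad batch, but they do cover an arc, and the margin absorbs a considerable drop in competence.

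Colonies could also appear but prove unusable. A replicating plasmid requires no rare integration event, so most resistant colonies should carry it, and the no-DNA control and PCR will expose background growth. A toxic reporter could selectively reduce recovery, but small oxygen-independent reporters are generally tolerated in clostridia, nothing stated suggests otherwise, and the empty vector would reveal such a difference.

Finally, colonies normally appear within two or three days, and restreaking and verification should be finished in about a week. Even an unexpected failure would thus be evident well before the microscope date.

The risk of lacking clones is low. It is reasonable to make the booking on the single session and proceed as planned.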